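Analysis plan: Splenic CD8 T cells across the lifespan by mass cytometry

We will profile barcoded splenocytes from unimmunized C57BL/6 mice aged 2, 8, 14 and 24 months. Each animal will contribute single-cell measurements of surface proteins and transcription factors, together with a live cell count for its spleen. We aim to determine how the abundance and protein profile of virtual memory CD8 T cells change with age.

The conventional analysis would draw one virtual memory gate and plot its frequency and median marker intensities against age. However, that gate contains two populations. Ly49− cells continue to rise in frequency, whereas Ly49+ CD44hi CD122hi cells reach a maximum in middle age and decline afterward. Because the latter are rich in Helios, a changing mixture could also pass for a change in Helios expression per cell. We will therefore proceed as follows.

1. We will assign anti-Ly49C/F/I/H, clone 14B11, a dedicated metal channel.

2. Since laboratories have obtained differing results, a preliminary run will gauge how much the split matters in our colony. It will use a few mice at each younger age and a larger group at 24 months, where individuals vary widely.

3. After normalization and debarcoding, we will select live singlet CD8 T cells, restrict them to CD44hi CD122hi CD49dlo events, and partition those by Ly49.

4. We will verify Helios enrichment in the fixed Ly49+ cells as confirmation of their phenotype.

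5. For each mouse, we will record the gate frequency, G, and its Ly49+ share, f. The Ly49− frequency will be G × (1 − f), and the Ly49+ frequency will be G × f. A colony-wide average share will not be substituted, because it would erase the differences in question.

6. We will express each population as a proportion of live cells and multiply by the spleen count to obtain absolute numbers.

7. The deciding step will be to compute every age contrast, for abundance and marker intensity, with Ly49+ events retained and then removed. A change in direction, or a change in size large enough to alter our interpretation, will count as material.

Contrasts that are unaffected will be presented for the conventional gate. For any contrast that changes materially, the main study will apply the partition at all four ages and show the Ly49+ fraction, the Ly49− fraction and the total.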